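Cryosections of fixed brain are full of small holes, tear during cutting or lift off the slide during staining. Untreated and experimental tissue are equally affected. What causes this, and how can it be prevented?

The likeliest cause is ice crystal damage from incomplete cryoprotection or slow freezing, which leaves holes and makes sections fragile. Since both groups are affected, look at the shared processing.

1. Cryoprotect fully. Use 15% and then 30% sucrose in PBS at 4°C until the brain sinks, usually two to three days altogether for mouse.
2. Freeze quickly. Blot off surface sucrose, embed in OCT and freeze in isopentane at about -50°C. Store sealed at -80°C and avoid thawing.
3. Check fixation if the tissue is soft. Perfuse at a modest flow with fresh 4% paraformaldehyde and postfix overnight at 4°C.
4. Adjust the cutting. Equilibrate blocks for 30 minutes at about -20°C and use a fresh blade. Go warmer if sections shatter and colder if they bunch up.
5. Improve adhesion. Mount 10 to 20 µm sections on charged slides, dry for one to two hours and wash gently. Avoid boiling antigen retrieval.

Inspect a section straight off the knife. Widespread holes indicate freezing damage, tears in a consistent position implicate the blade or anti-roll plate, and intact sections that lift later need better adhesion.

Existing holes cannot be repaired, so trial the changes on a spare brain. If lifting persists, stain 30 to 40 µm sections free-floating and mount them afterward.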